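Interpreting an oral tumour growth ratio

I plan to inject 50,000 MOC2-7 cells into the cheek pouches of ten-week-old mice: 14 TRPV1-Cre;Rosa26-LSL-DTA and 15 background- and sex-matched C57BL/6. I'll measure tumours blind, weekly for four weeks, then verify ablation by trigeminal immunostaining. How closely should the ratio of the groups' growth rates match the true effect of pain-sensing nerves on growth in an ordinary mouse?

A tumour cell arriving in the ablated mouse's cheek finds tissue that has lacked most nociceptors since development. There is no fresh nerve debris or burst of peptides from dying fibres. As it engrafts and meets immune cells, it gets little sensory CGRP or substance P, and because the neurons are dead, this persists through week four. That is essentially the state you want to measure.

Could the tissue have adapted to lifelong nerve loss? Surviving fibres may sprout, but to erase the effect they would have to replace much of the missing signal, and sympathetic and touch fibres are poor substitutes for peptidergic ones.

The cell might also miss other neighbours, since TRPV1-Cre reaches temperature and itch neurons and some arteriolar smooth muscle. Most of the neurons lost are still nociceptors, however. A vascular defect would need to limit perfusion of a tumour that recruits its own vessels, which is possible but less likely to dominate than the extensive denervation.

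I would expect your ratio to give the right direction and approximate size of the nerves' effect, though not an exact value. Report it as the effect of TRPV1-lineage ablation. If the precise magnitude matters, compare it with adult ablation using resiniferatoxin.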